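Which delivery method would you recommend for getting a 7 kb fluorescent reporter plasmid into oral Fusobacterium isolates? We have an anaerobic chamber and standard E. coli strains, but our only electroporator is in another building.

I'd use conjugation from E. coli. It needs no electroporator, handles 7 kb easily, and often copes better with the restriction systems of wild isolates. Your plasmid needs an oriT, a Fusobacterium replicon and a suitable marker, usually catP. Ordinary cloning strains won't mobilize it, so get a donor such as WM3064, which requires diaminopimelic acid (DAP) and is easy to remove afterwards.

Grow the donor to mid-log with plasmid selection and 0.3 mM DAP, then wash out the antibiotic. In the chamber, mix the cells from 1 ml each of donor and log-phase recipient in about 50 µl, and spot onto prereduced blood agar with DAP. After a night at 37°C, scrape up the growth and plate on 5 µg/ml thiamphenicol without DAP. Allow three to seven days, include donor-only and recipient-only controls, and confirm restreaked colonies by PCR. Try several isolates at once, since strain differences often matter more than conditions.

Transfer can be rare, so if colonies are scarce, use more cells and try giving the recipient 15 minutes in 12% (vol/vol) ethanol, washing it out before mixing. This can improve transfer into F. animalis but may not suit your isolates, so run an untreated mating alongside.

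Electroporation is the better choice if your plasmid lacks an oriT, and it is well established for ATCC 23726, which makes a useful positive control. Wash and concentrate the cells in cold, prereduced 10% glycerol, carry them over sealed on ice, and pulse with a few micrograms of salt-free DNA at about 2.5 kV, 25 µF and 200 ohms in a 1 mm cuvette. Add reduced broth immediately and recover anaerobically for several hours or overnight. Fusobacteria generally tolerate the brief air exposure. If an isolate resists both methods, suspect restriction and try premethylating the plasmid with that strain's methyltransferases.

GFP and mCherry need oxygen to mature, so give washed cells an hour or two in air before deciding that a colony is dark.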